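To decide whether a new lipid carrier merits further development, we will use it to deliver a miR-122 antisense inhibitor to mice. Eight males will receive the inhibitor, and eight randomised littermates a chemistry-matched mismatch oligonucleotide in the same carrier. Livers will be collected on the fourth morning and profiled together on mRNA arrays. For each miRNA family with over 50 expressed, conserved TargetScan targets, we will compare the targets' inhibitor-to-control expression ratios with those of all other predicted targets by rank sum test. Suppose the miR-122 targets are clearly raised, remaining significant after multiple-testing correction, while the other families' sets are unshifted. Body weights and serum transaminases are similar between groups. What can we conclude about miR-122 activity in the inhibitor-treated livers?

The arrays measure messenger RNA abundance, so they see miR-122 through its effect on other transcripts. Since miR-122 normally promotes the decay of its targets, inhibiting it should raise them as a group. That is what you observe, and the question is whether something else could produce the same pattern.

The carrier might disturb lipid metabolism or provoke inflammation, and the oligonucleotide chemistry might have effects of its own. But the controls received both, so those effects should largely cancel. Similar weights and transaminases also argue against overt toxicity. Randomised littermates, profiled together, leave little room for genetic or batch differences.

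Predicted targets tend to have long untranslated regions, and such transcripts can move together for unrelated reasons. However, you compare them with other predicted targets, which share that tendency. A general disturbance of the silencing machinery should also move the targets of other abundant liver miRNAs, yet those sets stay put. A change in cell composition would likewise be unlikely to single out one family.

Could inhibitor trapped outside hepatocytes meet miR-122 only when the tissue is ground up? That can mislead a direct assay of the miRNA, because the bound inhibitor hides it from detection. It cannot plausibly raise a whole set of target messages, which needed time to accumulate in living cells. Errors in target prediction, meanwhile, would mostly dilute a real shift.

I would conclude that miR-122 activity is reduced in the inhibitor-treated livers relative to the mismatch controls, with no detectable effect on the other families tested. I am quite sure of this, and it needs no further control. It means that inhibitor given in your carrier reached its target in a working form, which supports continued development. The result does not tell you what fraction of activity was lost, or how much the carrier improves on uptake of the oligonucleotide alone.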